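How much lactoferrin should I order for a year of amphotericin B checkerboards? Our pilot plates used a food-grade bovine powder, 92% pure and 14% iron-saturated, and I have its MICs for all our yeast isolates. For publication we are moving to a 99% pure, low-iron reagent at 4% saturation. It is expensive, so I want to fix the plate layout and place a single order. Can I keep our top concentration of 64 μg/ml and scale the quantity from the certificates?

Scaling by purity times unoccupied sites suggests you need about a sixth less, but it assumes that binding capacity sets potency. If your powder is fragment-rich and the reagent is intact, you could need about 16 times more, despite the lower iron. Your plates could then miss the lactoferrin MIC, which the synergy index requires.

Buy a sample first. Compare both materials by SDS-PAGE at 2 and 100 μg per lane, confirming fragments by MALDI-TOF. Prepare each untreated, depleted (dialysis against pH 3 citrate, then water, a day each) and loaded (two irons per protein as ferric nitrilotriacetate, then dialysis). Remeasure protein, check iron by ICP-MS and run MICs together to 1,024 μg/ml.

A gap above twofold between depleted portions points to source. Your powder may survive dialysis and fail after loading, but that wouldn't make any low-iron product its equal.

The 16-fold figure comes from few products, so centre your layout on the reagent's own untreated MIC and order mass per plate × plate count, plus spare. Measure synergy separately, as it can persist in preparations that are inactive alone.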